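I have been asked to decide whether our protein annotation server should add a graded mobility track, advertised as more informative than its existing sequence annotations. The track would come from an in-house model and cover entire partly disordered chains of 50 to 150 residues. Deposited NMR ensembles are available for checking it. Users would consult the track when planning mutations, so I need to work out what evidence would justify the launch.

I should make the launch depend on beating coil > strand > helix, protein by protein. For chains of this kind, IUPred, DISOPRED3 and PROFbval offer no significant gain over that ordering. Our model could therefore correlate nicely with the ensembles while ranking residues no better than a secondary structure annotation does.

First, I'll fix a test set of proteins that were kept out of model development.

Second, I'll build the measured profiles. For residues 1 to 10, then 2 to 11 and onward, I'll superpose the ensemble on just that window and calculate each residue's RMSD. A residue's final value is its mean over the windows containing it.

Third, I'll run PSIPRED and give helix 1, strand 2 and coil 3. These states must come from sequence, because that is all our model sees.

Fourth, I'll calculate d = ρ(model, RMSD) − ρ(rule, RMSD) for each protein, where ρ is Spearman's correlation and ties take average ranks. I'll report the median d, a confidence interval from resampling proteins, and a Wilcoxon signed-rank test.

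Fifth, I'll calculate partial rank correlations controlling for predicted disorder and distance to the nearer terminus. The rule is recommended without having been weighed directly against these controls, so both belong in the report.

Sixth, I'll set expectations. CABSflex reaches a median of only around 0.7 with the experimental structure in hand. DynaMine and FRAGFOLD-IDP beat the rule from sequence at a little below 0.5, so I shouldn't dismiss our model for a middling number.

Finally, I'll settle the wording. Just distinguishing tails from other coil could win this contest, so I can't advertise insight into loop motions. A clear win means launching the track as a better ranking of NMR ensemble spread. A wide, inconclusive interval means adding proteins. A narrow one around zero means dropping the claim that the track is more informative.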